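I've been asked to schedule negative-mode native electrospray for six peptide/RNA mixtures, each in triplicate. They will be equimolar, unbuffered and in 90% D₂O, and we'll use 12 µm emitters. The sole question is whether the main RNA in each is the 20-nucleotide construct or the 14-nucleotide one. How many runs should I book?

The count depends on whether I can spray these as supplied. Whatever surrounds an analyte can muffle its response and turn a real presence into an apparent absence. In one colour test for cadmium binding, the protein itself catches the released dye and conceals a positive result.

The candidate here is D₂O, which can wipe out negative-mode peptide signals, probably through sodium adduction. If I needed a full inventory, I'd want matched H₂O runs and finer emitters.

But suppression can mislead me only if it strikes something I need to see. RNA is largely spared, and nobody is asking about the peptide. Losing it may even uncover RNA that it would otherwise mask. A six-nucleotide difference also dwarfs the deuterium shift.

I'll book eighteen runs, plus the usual calibration and blanks, and spray the samples as they come.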